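Dear colleague,

A test that depends on a reaction to an event will undercount events that provoke no such reaction. Consider plant virus surveys, which often sequence the fragments that plants make when attacking viral RNA. Pools full of infected plants can look clean, possibly because the attack is feeble in long-standing infections. The survey really measures infection and response together.

That brings me to your proposal.

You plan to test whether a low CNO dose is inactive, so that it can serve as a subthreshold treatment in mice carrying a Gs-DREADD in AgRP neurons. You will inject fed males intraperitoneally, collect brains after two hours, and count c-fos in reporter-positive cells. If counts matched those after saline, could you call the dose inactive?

You too would be inferring that nothing happened from one missing reaction, which cannot separate inactivity from activity without that reaction. Gs signalling is your virus, and c-fos your fragments. You might label an effective dose inert and then misread every experiment using it.

Even at 1 mg/kg, Gs activation in these neurons can raise phosphorylated CREB (pCREB) without detectably changing c-fos, and Gs-driven feeding can last days. Gq does the opposite with the two markers, and we don't know why. Please make pCREB your endpoint, include 1 mg/kg as a positive control, and power the comparison on pilot pCREB counts. Call the low dose subthreshold for pCREB only if the confidence interval for its difference from saline fits a margin chosen beforehand.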